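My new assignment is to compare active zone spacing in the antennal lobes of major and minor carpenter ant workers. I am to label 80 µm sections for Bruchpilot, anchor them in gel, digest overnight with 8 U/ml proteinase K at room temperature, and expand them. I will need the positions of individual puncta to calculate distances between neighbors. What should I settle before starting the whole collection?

I need enough signal to locate small puncta, and expansion generally gives a dimmer specimen. Simply staining once could leave some hard to find. In honeybee sections, repeating the antibodies after digestion is said to improve the signal, but that is informal experience, and I cannot assume ants behave alike.

I will retain the staining before gelation, as I have no assurance that a late staining alone would do. Then I will provisionally book another primary and secondary incubation, identical in strength and length, between digestion and expansion.

Ant brains are small, so I will share one brain's sections carefully among four gels: no repeat, secondary repeated, both repeated, and two secondary rounds with no primary ever. That last gel will expose nonspecific sticking. All four need the same acquisition settings and depth. I must also correct each for its measured expansion, or a less swollen gel could pass for a better stain.

If specific puncta brighten and the control remains dark, I will repeat both antibodies, unless secondary alone matches them. Without that gain, the ants get one staining.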